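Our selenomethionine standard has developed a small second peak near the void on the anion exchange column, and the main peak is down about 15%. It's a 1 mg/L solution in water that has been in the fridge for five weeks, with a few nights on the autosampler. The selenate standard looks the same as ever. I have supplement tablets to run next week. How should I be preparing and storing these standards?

Make a fresh stock, freeze it in single-use aliquots and dilute working standards on the day. Your extra peak is almost certainly selenomethionine oxide, which forms in dilute solutions exposed to air and elutes near the void. Selenate is already fully oxidised, so it keeps well.

Prepare the stock from solid at 1,000 mg Se/L in 0.1 M HCl, which takes 24.8 mg selenomethionine per 10 mL. Store small, nearly full vials in the dark, preferably at −80 °C, though −20 °C is fine for a few months. Dilute in degassed water or mobile phase, keep the autosampler at 4 °C and discard leftovers. Keep selenite and selenate stocks separately in the fridge.

To confirm the cause, treat some old standard with about 5 mM dithiothreitol for 30 minutes at neutral pH. The early peak should shrink as the main one recovers. If it doesn't, microbial breakdown is the next suspect, so filter-sterilise the new stock. Either way, stop calibrating with the old solution, which would make results about 18% high.

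Tablet extracts can oxidise too, so run them within a day, with a spiked sample and a check standard every ten injections. Keep the remaining old standard as a retention marker for the oxide.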